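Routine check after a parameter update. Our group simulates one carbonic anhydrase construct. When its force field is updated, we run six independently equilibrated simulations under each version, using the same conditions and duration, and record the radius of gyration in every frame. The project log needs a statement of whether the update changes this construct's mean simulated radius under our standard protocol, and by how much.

Use an ordinary two-sample comparison of the run means. Replicate error bars mislead when they are used to rank force fields across proteins, because they omit variation between proteins and trade-offs between metrics. Such a ranking needs many proteins and a mixed-effects model. This log entry concerns one property of one construct, so variation between its runs is the relevant uncertainty.

1. Discard the same equilibration period from every run and analyze matching windows. Otherwise, a difference in relaxation time could be mistaken for an effect of the update.

2. Make the molecule whole across periodic boundaries and use the same atom selection throughout, because both affect the calculated radius.

3. Plot the radius against time for each run to reveal drift or unfolding. Report any such behavior, and do not discard a run merely because it differs.

4. Take one arithmetic mean per run. Neighboring frames are correlated, so the run is the independent unit. NOE violations would need pooling first because they involve inverse-power averaging and a threshold. A mean radius involves neither, and equal-length runs give the same overall mean either way.

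5. Calculate the mean m and sample standard deviation s of the six values for each version. The estimated shift is d = m_new − m_old, and its standard error is SE = √(s_new²/6 + s_old²/6).

6. Apply Welch's t-test, since the versions may have different spreads. Give the 95% confidence interval as d ± t × SE, using the critical t value for the Welch degrees of freedom.

7. Recalculate with each run left out, to see whether the size or direction of the shift depends on one trajectory.

8. Log the shift, interval, construct and analysis window, so that readers know what was tested. If the interval includes zero, state that no change was detected and note how large a change remains compatible with the data.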